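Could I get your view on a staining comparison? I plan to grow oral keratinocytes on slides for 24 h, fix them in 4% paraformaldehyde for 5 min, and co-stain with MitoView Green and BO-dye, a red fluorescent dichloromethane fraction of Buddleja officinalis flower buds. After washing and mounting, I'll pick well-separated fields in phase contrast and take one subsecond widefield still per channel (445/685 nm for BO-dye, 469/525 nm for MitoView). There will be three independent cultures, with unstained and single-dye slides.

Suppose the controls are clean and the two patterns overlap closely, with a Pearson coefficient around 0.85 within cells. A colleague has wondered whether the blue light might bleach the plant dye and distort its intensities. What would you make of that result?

I'd read that as good evidence that BO-dye largely labels mitochondria in these fixed cells. I did wonder about bleaching, since both channels use blue light, but how much exposure is there really? You find fields in phase contrast and keep them well apart, so each gets under two seconds of excitation in total, which should cost little signal. Even if the dye faded somewhat, Pearson's coefficient is unchanged when a channel dims proportionally, and patchy fading would tend to weaken the match. With clean controls excluding bleed-through and autofluorescence, 0.85 within cells across three cultures is strong colocalisation with MitoView Green, and I'd report it that way.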